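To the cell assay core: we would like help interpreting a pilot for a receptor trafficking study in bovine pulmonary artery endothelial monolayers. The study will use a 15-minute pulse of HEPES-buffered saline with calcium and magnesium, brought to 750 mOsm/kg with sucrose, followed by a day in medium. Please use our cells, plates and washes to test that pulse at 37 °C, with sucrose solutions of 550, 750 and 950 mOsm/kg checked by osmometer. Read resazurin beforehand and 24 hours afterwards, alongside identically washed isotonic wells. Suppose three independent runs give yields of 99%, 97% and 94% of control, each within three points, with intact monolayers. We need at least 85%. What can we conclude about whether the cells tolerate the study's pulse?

The study's pulse is 750 mOsm/kg, where the supposed yield is 97% of control. Taking off the full three points leaves 94%, well above the required 85%. Even 950 mOsm/kg stays at or above 91%, so a small error in making up the sucrose would not bring the cells near the limit.

Resazurin reports the total reducing activity in a well, which depends on both cell number and activity per cell. Stressed survivors could therefore reduce more dye and conceal some loss. To hide a failure here, though, they would have to make up at least twelve points, and compensate almost exactly across three doses and three runs. With intact monolayers as well, I find that implausible. Regrowth could fill a few gaps, but substantial death followed by nearly complete replacement within a day also seems unlikely.

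I next consider whether something besides the cells could supply the signal. Sucrose is not a reducing sugar, and it was washed away a day earlier. Microbial contamination would hardly track the controls so closely in independent runs. Exhausting the dye could flatten real differences, but that would require an overlong incubation, which nothing here suggests, and it would not explain the preserved monolayers.

The design deals with the ordinary handling problems. The initial reading accounts for uneven seeding, and the identically washed isotonic wells account for detachment and for the earlier dye exposure. The cells, plates, temperature and recovery period are the study's own, and the osmolalities were measured, so I am not extrapolating from a different system. The cells will shrink during the pulse, and clathrin-mediated uptake will probably be interrupted, but that is presumably the purpose and does not bear on the yield criterion.

I would conclude that these monolayers tolerate 15 minutes at 750 mOsm/kg, as judged by metabolic yield and integrity a day later, and I would proceed with the pulse as written, keeping the matched isotonic wells in the study. I am quite confident of that, and see no need for a further tolerance experiment before starting.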